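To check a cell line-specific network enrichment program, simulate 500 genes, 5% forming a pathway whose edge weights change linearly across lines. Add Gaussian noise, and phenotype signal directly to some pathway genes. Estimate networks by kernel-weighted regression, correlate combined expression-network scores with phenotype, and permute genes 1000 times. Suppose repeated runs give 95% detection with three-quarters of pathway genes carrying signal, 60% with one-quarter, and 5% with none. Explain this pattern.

The pattern looks like that of a calibrated test whose power rises with the amount of signal. The pathway contains 25 genes. When about 19 carry phenotype signal, many of its scores correlate with phenotype, and it beats nearly all randomly permuted gene sets, giving 95% power. When only about six do, the other members dilute their contribution and noise hides the enrichment more often, giving 60%. With none, detections are false positives, and 5% is what a 0.05 threshold should produce.

Could the smooth edge trends be responsible? Linear changes do suit kernel-weighted regression, which borrows information from neighbouring cell lines. To explain this pattern, however, that advantage would have to differ among the conditions or generate enrichment by itself. The same edge structure is present in all three, and the phenotype signal is added directly to genes. The no-signal condition retains the smooth network yet gives only chance detection, so smoothness alone is not producing hits. Irregular networks might shift the exact power figures, but more signal-bearing genes would still make the pathway easier to find.

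The straightforward reading holds. In this simulation, the program keeps false positives at the nominal rate, detects a sparsely affected pathway moderately well, and detects a broadly affected one almost every time.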